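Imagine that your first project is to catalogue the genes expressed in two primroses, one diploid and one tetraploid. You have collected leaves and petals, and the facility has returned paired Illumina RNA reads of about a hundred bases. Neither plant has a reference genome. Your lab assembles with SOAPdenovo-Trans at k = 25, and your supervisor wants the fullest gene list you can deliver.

Now, would you rather keep nearly all your reads or throw a quarter away? Keeping them sounds sensible, and with Trinity or Trans-ABySS you would usually be rewarded with a few extra genes. With your lab's setup, that same light touch can cut BUSCO recovery, our measure of conserved genes found, roughly in half. So always ask which assembler the reads are going into.

Here you run Rcorrector first, setting aside the originals for variant calling, since correction might erase differences between the tetraploid's gene copies. Then comes the step that matters most. In Trimmomatic, clip the adapters, set SLIDINGWINDOW:4:15 and MINLEN:30, and accept the losses.

Should you just switch to Trinity? It is a good default. But give SOAPdenovo-Trans strictly filtered reads and either k = 21 or multiple k-mers, and it can find as many genes or more. Run them side by side. And because this trimming advice rests on few species, assemble your primroses with both light and strict trimming, then compare BUSCO, reading frames and mapping rates.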